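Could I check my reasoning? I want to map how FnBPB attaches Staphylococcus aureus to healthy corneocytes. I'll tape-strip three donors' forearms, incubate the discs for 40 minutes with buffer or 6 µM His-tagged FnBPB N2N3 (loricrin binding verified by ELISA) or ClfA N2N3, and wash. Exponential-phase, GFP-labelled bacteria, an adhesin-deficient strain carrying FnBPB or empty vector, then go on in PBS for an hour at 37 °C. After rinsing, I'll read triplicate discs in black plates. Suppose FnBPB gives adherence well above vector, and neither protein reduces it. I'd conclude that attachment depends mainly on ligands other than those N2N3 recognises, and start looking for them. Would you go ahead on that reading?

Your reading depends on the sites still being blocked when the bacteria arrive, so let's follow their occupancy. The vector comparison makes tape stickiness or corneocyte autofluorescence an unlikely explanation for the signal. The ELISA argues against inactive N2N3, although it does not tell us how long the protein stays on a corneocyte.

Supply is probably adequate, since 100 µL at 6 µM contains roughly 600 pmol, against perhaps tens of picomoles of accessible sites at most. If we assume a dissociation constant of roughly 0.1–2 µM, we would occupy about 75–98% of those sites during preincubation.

Washing may reopen some, but suppose most stay filled. Must the signal then fall? Only if the bound protein is inert towards bacteria, and neither the ELISA nor the ClfA control tests that. FnBPB contributes to cell-to-cell accumulation in biofilms, so a layer of N2N3 might hide host ligands while offering a foothold to the FnBPB on arriving cells.

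We might expect PBS without added zinc to prevent such self-association, and deduction takes us no further. What has been observed in experiments with this domain, though the data are still sparse, is that, even in PBS, pretreatment can produce bacterial clumps with total adherence near the buffer level. Bridging has not been proved to be the cause. Either way, whole-disc fluorescence cannot distinguish those clumps from normal attachment, so an unchanged total does not exclude the ligands N2N3 recognises.

I would hold off the search and repeat with two additions. We should pretreat parallel discs from each donor with 6 µM ClfB N2N3, which also binds loricrin, and score clumping under the microscope in every condition. If ClfB inhibits, ClfA does not, and FnBPB N2N3 produces clumps, the known ligands remain the leading explanation.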